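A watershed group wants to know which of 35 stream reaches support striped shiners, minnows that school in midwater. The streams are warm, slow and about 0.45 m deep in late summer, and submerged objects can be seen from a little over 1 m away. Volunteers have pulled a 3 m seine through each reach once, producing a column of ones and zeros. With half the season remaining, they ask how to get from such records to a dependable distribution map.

Begin with how a one arises. The reach must be occupied, with probability ψ, and the fish must then be detected, with probability p. Assuming correct identification, a one has probability ψp. A single visit therefore cannot distinguish a scarce fish from a poorly detected one.

Now make k independent visits while occupancy stays fixed. An occupied reach yields only zeros with probability (1 − p)^k, so

P(all zeros) = (1 − ψ) + ψ(1 − p)^k.

Any particular history containing d detections, where d is at least one, has probability

ψp^d(1 − p)^(k − d).

Multiplying these terms across reaches and maximizing the product estimates both ψ and p.

Next, consider what controls map errors. For illustration, two visits miss 56% of occupied reaches at p = 0.25, but 16% at p = 0.6. The weaker method needs seven visits to do as well. Raising p is thus the priority.

A seine registers only fish that it encloses, whereas a snorkeler needs only a recognizable view. For open-water chub, dace and bass, snorkeling often doubles or triples detections. One might expect haze to reverse this, but seine detection also declines with clarity, leaving snorkeling favored near 1 m. Increasing depth to about 0.4 m benefits snorkeling alone, and fast current hinders both.

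It follows that the group should snorkel wherever visibility exceeds 1 m. They should cover all wadeable habitat in 100 to 200 m reaches at least twice, moving upstream in daylight at about 2 m per minute and recording conditions.

Because extending this to shiners is an extrapolation, they should confirm underwater identification and follow some swims with seining. Then they can let p vary:

logit(p) = aₘ + bₘ(clarity) + cₘ(depth) + eₘ(depth²) + f(velocity) + g(temperature),

where m denotes method. Finally, they should put each method's fitted p and its interval limits into (1 − p)^k, adding visits or another method wherever misses remain likely.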